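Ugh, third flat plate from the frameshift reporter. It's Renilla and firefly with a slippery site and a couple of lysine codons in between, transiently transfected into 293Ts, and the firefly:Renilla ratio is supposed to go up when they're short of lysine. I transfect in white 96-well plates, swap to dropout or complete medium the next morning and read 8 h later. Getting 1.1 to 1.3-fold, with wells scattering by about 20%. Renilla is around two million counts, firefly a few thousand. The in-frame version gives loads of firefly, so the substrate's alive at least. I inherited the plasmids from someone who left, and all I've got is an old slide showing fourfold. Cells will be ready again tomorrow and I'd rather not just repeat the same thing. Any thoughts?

I suspect the cells aren't really starved. Tomorrow, change these on one plate:

- Use dialysed serum and wash twice with dropout medium, since ordinary serum and carryover supply lysine. Coat with poly-D-lysine and rinse well so the 293Ts stay attached.
- Read at 8, 16 and 24 hours, because luciferase made before the swap dilutes any change.
- Include untransfected wells and keep in-frame wells far away, since a few thousand counts could be background or crosstalk. Run the in-frame control in both media for normalisation.

Send the plasmid for whole-plasmid sequencing today, as it may not be the slide's construct. If it's correct but stays flat, blot for ATF4. Even with clear induction, dropout may leave too much charged tRNA for ribosomes to stall. Before doubting the fourfold, try something harsher, such as dropout plus lysyl-tRNA synthetase knockdown, ideally alongside a reporter known to respond to lysine shortage by frameshifting.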